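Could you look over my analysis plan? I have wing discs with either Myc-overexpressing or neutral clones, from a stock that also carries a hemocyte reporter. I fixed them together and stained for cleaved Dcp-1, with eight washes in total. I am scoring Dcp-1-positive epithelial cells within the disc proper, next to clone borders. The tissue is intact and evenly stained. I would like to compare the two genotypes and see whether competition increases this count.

Your staining protocol can stay as it is. Wash number becomes part of the measurement when you count hemocytes on a disc's outer surface. There, skipping washes leaves variable bystanders, a few gentle washes can uncover recruitment, and forceful ones remove the recruits too. Reports differ between labs, so test a wash series if you later score that reporter.

The cells you are counting lie within an intact, fixed epithelium. Your washes clear unbound antibody without sorting those cells by their grip on the surface. I would proceed as follows.

1. Hide the genotypes and set one Dcp-1 threshold for all the stacks.
2. Define the border zone in advance, for example as two cell diameters outside each clone.
3. Count positive cells through the epithelial depth, using a consistent rule for clustered fragments.
4. Divide by the number of cells in that zone, since longer borders offer more cells to score.
5. Compare genotypes with larvae as the replicates, and report the effect with its confidence interval.

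A higher fraction beside Myc clones would support increased death among their neighbors.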